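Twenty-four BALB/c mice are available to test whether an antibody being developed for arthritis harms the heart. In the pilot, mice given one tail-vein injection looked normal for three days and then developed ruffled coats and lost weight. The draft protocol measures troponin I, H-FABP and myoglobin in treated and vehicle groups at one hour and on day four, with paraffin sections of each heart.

Consider three clocks. Exposure starts immediately, injured cells may begin leaking hours later, and illness takes days. Blood markers follow the second clock, fading once leakage stops. Healthy-looking mice can thus read high, while sick mice with persisting damage read normal. Paraffin sections may miss that damage too.

So replace the drafted times with roughly 24 and 48 hours, plus 6–8 if numbers allow. That pair covers troponin either fading after 36 hours or lasting through 48. Laboratories disagree on which happens, so verify yours by sampling a series of times.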